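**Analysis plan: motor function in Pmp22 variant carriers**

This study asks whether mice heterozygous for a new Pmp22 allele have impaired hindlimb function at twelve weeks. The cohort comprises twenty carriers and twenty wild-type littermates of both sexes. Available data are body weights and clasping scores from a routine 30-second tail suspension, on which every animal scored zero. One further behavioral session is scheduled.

**Rationale.** The zero scores will be treated as inconclusive. Mildly affected carriers may maintain a normal spread for one or two minutes before slowly losing it, while wild types usually maintain it for six.

**Acquisition.** Subject to ethical approval, each mouse will be filmed hanging from a fixed support for six minutes without a break, abdomen toward the camera. Distress will end the trial.

**Measurement.** A blinded assessor will measure the angle formed by the heels at the tail base every ten seconds during minutes 1–2 and 4–5, omitting climbing or twisting frames. This sampling rule has not been validated.

**Outcomes.** The primary outcome is each mouse's mean angle at 4–5 minutes, reported as a genotype difference with a 95% confidence interval. The early angle and the late-minus-early change are secondary.

**Checks.** Because the timing derives from a single model, angles will also be plotted by minute. Widespread closure in wild types will prompt review of the apparatus and strain background.

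**Interpretation.** Narrowing will require corroboration by rotarod and nerve conduction. A negative finding will be reported with its duration and will not exclude neuropathy.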